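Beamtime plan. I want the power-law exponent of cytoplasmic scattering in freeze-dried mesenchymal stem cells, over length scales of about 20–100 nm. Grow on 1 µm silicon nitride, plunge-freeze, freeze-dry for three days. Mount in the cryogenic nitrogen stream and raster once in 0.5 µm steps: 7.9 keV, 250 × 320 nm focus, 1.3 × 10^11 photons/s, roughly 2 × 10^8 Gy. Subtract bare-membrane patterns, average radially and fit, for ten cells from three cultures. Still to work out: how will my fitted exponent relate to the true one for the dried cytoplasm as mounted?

The signal originates in electron-density variations in the dried cytoplasm. Freezing and drying may rearrange these, but such changes already belong to the specimen as mounted. The relevant window is q ≈ 0.06–0.3 nm⁻¹.

During exposure, radiolysis could remove mass or blur structure, changing the slope. Cooling largely immobilises the fragments, however, and the usual rough tolerance for cryogenic biological material is 10⁸ Gy per nanometre of resolution. Features of 20 nm should therefore survive to about 2 × 10⁹ Gy, ten times the planned dose. Dried material need not have exactly that limit, but the margin is useful, and a single raster with steps wider than the focus adds little prior exposure. Chemical damage will occur mainly at finer scales, and uniform intensity loss would change only the prefactor.

The scattered photons then reach the detector together with membrane, gas and optics background. Residual background could bend the profile where the cell signal is weak. A dried cell absorbs well under roughly 1% at 7.9 keV, so nearby bare-membrane patterns, normalised to incident flux, should subtract accurately. Frost would add its own steep scattering, but a properly aligned dry stream limits it, and bare areas would reveal its accumulation.

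The fitted exponent should therefore match the true exponent of the mounted, dried cytoplasm within fitting uncertainty, with no substantial damage bias expected. Fit cytoplasmic pixels from each cell, excluding nuclei and beamstop-affected bins, and report the result as an effective exponent over 20–100 nm.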